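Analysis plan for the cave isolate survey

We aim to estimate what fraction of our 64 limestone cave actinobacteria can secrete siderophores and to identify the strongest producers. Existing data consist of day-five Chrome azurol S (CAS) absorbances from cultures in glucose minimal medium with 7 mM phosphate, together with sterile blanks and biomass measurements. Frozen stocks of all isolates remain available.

A quick tally would count as nonproducers any isolates that make siderophores poorly on glucose but well on something else. Because the preferred substrate varies among strains, both prevalence and rank could be wrong.

We will therefore regrow every isolate from washed cells on 20 mM glucose and, separately, on succinate, without added iron. A 5 mM benzoate series will be included if capacity permits. The primary outcome will be each isolate's maximum titer over all media and days 3, 5, and 9.

A subset will also be grown with 70 mM phosphate, with biomass and pH recorded, since 7 mM may restrict production. If yields improve, we will adopt it and dilute samples and blanks fivefold with water, confirming that diluted medium reads like water. Low phosphate will be retained for producers that dilution makes undetectable.

Titer will be (blank − sample)/blank at 630 nm, converted against desferrioxamine B in matching diluted medium and multiplied by the dilution factor. Similar titers will share a rank. Negative isolates that grow poorly or form halos on CAS agar will receive another medium before classification.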